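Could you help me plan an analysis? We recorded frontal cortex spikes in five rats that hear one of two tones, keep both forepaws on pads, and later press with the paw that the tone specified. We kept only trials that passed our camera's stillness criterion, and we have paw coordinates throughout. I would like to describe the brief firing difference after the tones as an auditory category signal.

First find out whether the paws already reveal the instruction. Your criterion caps the size of movements, but a rat can shift the instructed paw slightly on every trial and still pass. The command for that shift, or the sensation of it, could look like a response to tone category.

1. Express each paw's coordinates relative to a baseline before the tone. A baseline during the tone can conceal an early twitch.
2. For each rat, train a linear discriminant classifier to predict the instructed paw from those coordinates across tone and delay, using only the trials you kept.
3. Compare its held-out accuracy with the accuracies obtained after repeatedly shuffling the labels.
4. Plot each paw separately beside that rat's neural selectivity and compare their timing.

What matters most is whether rats with uninformative paws still have the firing difference. If so, base your claim on them, noting that excluding isometric tensing needs electromyography. If only rats with informative paws have it, report it as possibly movement-related, although that association cannot prove the cause.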